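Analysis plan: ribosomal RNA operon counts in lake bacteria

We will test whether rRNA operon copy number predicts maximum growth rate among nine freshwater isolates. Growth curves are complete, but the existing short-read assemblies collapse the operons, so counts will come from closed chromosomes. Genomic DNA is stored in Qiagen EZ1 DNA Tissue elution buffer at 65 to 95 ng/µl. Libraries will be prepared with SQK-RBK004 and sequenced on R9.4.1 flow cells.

Rapid barcoding reads come from DNA tagged by a transposase, in a reaction that also receives the extract's buffer. Supplying the standard 400 ng would introduce about 4 to 6 µl of EZ1 eluate, whereas inhibition is reported above 2 µl and tentatively attributed to sodium azide. A weak library could leave operons unresolved. We will therefore dilute 2 µl of each unmodified eluate with 5.5 µl of water, giving 130 to 190 ng, as approximately 125 ng can support closure. Because this ceiling is unverified, spare barcodes will carry two larger volumes and a bead-cleaned control.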